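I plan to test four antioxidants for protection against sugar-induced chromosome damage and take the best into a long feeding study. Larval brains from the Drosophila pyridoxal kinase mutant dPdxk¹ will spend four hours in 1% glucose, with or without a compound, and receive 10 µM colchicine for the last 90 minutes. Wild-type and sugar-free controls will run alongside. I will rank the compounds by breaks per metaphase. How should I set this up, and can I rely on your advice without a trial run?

Break counts come from cells held in metaphase after colchicine removes their spindles. In these mutant brains in glucose, about two fifths of mitotic cells keep spindles and some reach anaphase, so identical dosing does not guarantee identical arrest.

You can rely on that resistance, and on tyrosine roughly halving it. You can also rely on pyridoxal phosphate being the wrong remedy. It improves arrest but strongly suppresses the breakage your compounds are meant to prevent, so keep it as a rescue control.

Two things need a trial. One is the arrest in each group, since the antioxidants' effects on it are unknown. Look for anaphases, immunostain parallel brains for tubulin, and count mitotic cells with spindles. The other is whether tyrosine shifts your counts. It does not detectably change breakage in glucose-treated mutants, but the evidence is limited.

If no spindles survive, keep your protocol. Otherwise, give every group 1.7 mM tyrosine for all four hours, and rank the compounds once you have confirmed similar breakage with and without it.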